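Groups can differ on a score merely because they differ in a side property that also moves it.

In learning experiments, choosing the poorer of two options is counted as exploration. After the rewards are swapped, however, the poorer option is usually the old favourite. People with stronger habits keep choosing it, and so appear more adventurous.

In food science, a gel that squashes easily is assumed to have a weak protein network. But thick legume suspensions hold air despite a brief spin, and heating enlarges the bubbles. These gels can test soft, probably because of voids. In both cases, something unmeasured is reported under another property's name.

Exercise.

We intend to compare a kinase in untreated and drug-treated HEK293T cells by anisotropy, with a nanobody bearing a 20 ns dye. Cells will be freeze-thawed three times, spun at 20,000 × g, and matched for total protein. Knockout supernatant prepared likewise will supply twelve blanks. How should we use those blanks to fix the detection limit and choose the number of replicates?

Solution. First ask what else moves the score. Like habit or trapped air, the lysate's DNA and RNA go uncounted, and matching protein does not match them. They can make free probe read as bound, possibly by raising viscosity. The usable range shrinks, so we would probably judge the assay too insensitive and order too many replicates. If the drug changes nucleic acid content, replication could also confirm a false difference.

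Soluble nucleic acids survive the spin and are the first suspect for a raised blank, so digest them before doing the statistics. Lyse with 5 mM MgCl2 and treat every sample with a Benzonase-type nuclease for 90 minutes at 37 °C, then spin. Spike target into digested knockout lysate to obtain a calibration slope. Calculate the limit as 3.3σ/slope, using the standard deviation of digested blanks, and choose replicate numbers from the variation among independently grown, digested samples.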